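"Starvation blocks export," you might say, on seeing several proteins leave their compartment late in long-starved cells. But suppose that all were held on the same tether and freed by adding biotin. Starvation might simply slow their release. You would need a protein that travels without that trigger to tell.

The general point is that repeating a vulnerable step repeats its error, however many results you collect.

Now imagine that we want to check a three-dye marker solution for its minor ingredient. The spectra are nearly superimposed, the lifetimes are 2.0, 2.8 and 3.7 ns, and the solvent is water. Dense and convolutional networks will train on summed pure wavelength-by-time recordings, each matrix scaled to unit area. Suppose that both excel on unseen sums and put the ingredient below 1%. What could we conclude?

Look at what those three reassurances have in common. They all pass through the same sums, and a fault in a shared step makes wrong answers unanimous. Our networks correspond to the different proteins, and the summed references to their tether. Scaling a matrix all at once keeps its small spectral differences, which both networks probably use. A real mixture can deviate enough that an ingredient present at around a tenth seems to vanish. So we could not conclude that it is missing.

What we should do is equalise the decay heights. After summing, drop the dim wavelengths, using the same mask throughout, and divide each remaining decay by its own peak. Retrain, and process the sample identically. Because this remedy has had little testing, make up real mixtures containing 0% and 10% of the ingredient, and require the network to recover both.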